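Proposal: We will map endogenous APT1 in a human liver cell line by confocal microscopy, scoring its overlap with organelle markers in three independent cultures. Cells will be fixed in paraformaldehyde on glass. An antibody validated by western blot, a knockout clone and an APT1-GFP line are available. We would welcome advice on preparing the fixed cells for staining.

Review: Your map will record where one antibody can bind in crosslinked material. Wherever partners or packing shield a binding site, the protein is undercounted, however good the antibody. The immune receptor Siglec-1 is an example, since it holds sugars on its own cell that partly hide it even from a tightly binding antibody.

Something probably shields APT1 in fixed cells, although its identity is unknown. The natural choice for a lipid-anchored protein, a mild detergent, could therefore give you an empty map while staining the overexpressing line perfectly well.

Please propose denaturing retrieval in place of permeabilization, as it can reveal otherwise undetectable APT1, mainly in mitochondria. After quenching, incubate for 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0. Heat at 95°C for 5 minutes, cool, and wash out the SDS before blocking. The GFP line should not be your standard, because its Golgi and plasma membrane signal appears to depend on the tag. Experience elsewhere is mixed, so include a pilot against 0.1% Triton, requiring that your markers survive and that the knockout loses the APT1 signal.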